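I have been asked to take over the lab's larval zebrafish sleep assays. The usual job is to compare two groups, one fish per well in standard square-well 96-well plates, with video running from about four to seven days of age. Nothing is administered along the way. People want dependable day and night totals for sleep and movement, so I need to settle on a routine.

I should seal each plate with clear qPCR adhesive film and discard data from any well that traps a bubble. That means filling to the rims on the evening of day 4, drying them, and pressing the film down around each well. Bubbles can mislead the tracker, so a practice plate will tell me how many spare fish to include. I will tune detection with the film on, in light and dark, then leave everything closed until a final inspection for unhealthy fish, leaks, and new bubbles.

My instinct was to give the fish air and replace the water daily. Yet they show no evident harm under film, whereas refilling only resets a salt concentration that has been climbing all day. The factor is 1/(1 − f) for a lost fraction f, so a tenth gone means about 11% saltier. I would also be disturbing them at every visit.

Reports of stronger, longer-lasting behavior under film rest on experience, and the link to salt is unproven. If my controls lose their daytime vigor, I will check health, temperature, and adhesion, and try siblings both ways.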